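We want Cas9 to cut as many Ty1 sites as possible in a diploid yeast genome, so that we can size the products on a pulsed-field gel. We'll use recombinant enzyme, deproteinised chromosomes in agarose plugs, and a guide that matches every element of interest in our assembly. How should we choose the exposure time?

Sequence differences among repeats would be the usual concern, but you've already matched the guide to your targets.

Long exposure also brings to mind the way sustained damage selects for cells that escape it. When living diploid yeast express a single CAS9 copy against Ty1 for days, nearly all die. Most survivors have lost the gene, probably as a result of cutting, and have only the three or so alterations that a few hours would give.

That requires a heritable means of escape, and cells that survive or multiply unequally. Your plugs contain naked DNA, and you supply the enzyme. Nothing reproduces, and cut molecules stay in the sample.

Treat this as an ordinary digest. Let excess Cas9–guide complex soak into the plugs, incubate at 37°C for times ranging from an hour to overnight, treat with proteinase K to release Cas9 from the cut ends before running the gel, and use the shortest time beyond which the band pattern stops changing.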